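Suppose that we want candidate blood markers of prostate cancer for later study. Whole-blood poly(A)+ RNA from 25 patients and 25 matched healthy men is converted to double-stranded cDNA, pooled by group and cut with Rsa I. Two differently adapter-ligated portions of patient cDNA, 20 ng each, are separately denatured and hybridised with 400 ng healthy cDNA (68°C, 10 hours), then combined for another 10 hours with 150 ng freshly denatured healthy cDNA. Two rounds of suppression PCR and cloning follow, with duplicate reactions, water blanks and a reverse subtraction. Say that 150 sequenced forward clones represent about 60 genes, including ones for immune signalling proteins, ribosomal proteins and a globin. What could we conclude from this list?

The globin and ribosomal protein clones stand out, because these messages are so abundant in whole blood that some can survive subtraction without differing between groups. Globin would defeat the screen if it occupied most of the library and crowded out rarer sequences. Here, however, 150 clones represent about 60 genes, including immune signalling genes, so the library has kept useful diversity. This fits the method, in which the first hybridisation evens out abundant and rare sequences while the 20-fold excess of healthy cDNA removes much of what is shared. Some background is normal and mainly costs a few sequencing reads.

We can conclude that we have about 60 candidates for higher expression in the patients' blood, which is what the screen was meant to supply. Clone counts do not give fold changes, and the pools do not show how many men share a difference. We would give low priority to the globin, the ribosomal genes and anything also recovered in the reverse subtraction, then measure the rest by RT-qPCR in individual patients and controls.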